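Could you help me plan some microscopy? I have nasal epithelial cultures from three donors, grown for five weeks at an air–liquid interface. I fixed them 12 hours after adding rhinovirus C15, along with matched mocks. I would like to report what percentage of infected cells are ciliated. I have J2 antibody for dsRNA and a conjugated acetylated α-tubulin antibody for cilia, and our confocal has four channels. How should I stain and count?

Add FOXJ1 and let it decide identity. Infection can disperse apical tubulin within 12 hours while nuclear FOXJ1 persists, so counting tufts would put some ciliated cells in the wrong category.

Use J2 (IgG2a, 1:1000) and anti-FOXJ1 2A5 (IgG1, 1:200) with isotype-specific secondaries, because both are mouse antibodies. Apply your tubulin conjugate last, and counterstain nuclei. Choose thresholds by comparing tufted and untufted mock cells from the same donor.

Image the whole depth at steps of 1 µm or less, and pair each dsRNA signal with its nucleus in orthogonal views. Any FOXJ1-positive cell counts as ciliated. So does an unmistakably tufted FOXJ1-negative cell, but flag it. Cells with neither are non-ciliated. Log tubulin appearance separately and set untraceable cells aside.

Your percentage, per donor, is 100 × ciliated infected cells ÷ scorable infected cells. Give the tuft-only percentage beside it.

This behavior has not appeared consistently across labs, so test it. An excess of tuftless FOXJ1-positive cells among infected cells, relative to neighbors and mocks, favors damage over immaturity.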